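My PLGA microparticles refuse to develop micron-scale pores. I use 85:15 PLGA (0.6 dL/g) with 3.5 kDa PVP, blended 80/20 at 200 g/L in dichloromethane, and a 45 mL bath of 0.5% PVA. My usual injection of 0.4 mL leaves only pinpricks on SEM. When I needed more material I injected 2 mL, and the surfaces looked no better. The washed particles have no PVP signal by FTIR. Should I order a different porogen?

Change your injection to 0.9 mL, which is 0.02 times your bath volume. Your two volumes correspond to about 0.9% and 4.4% oil, and they straddle the narrow band of 2–2.5% where this formulation develops micron-scale pores. That makes volume look irrelevant even though it is the likeliest cause.

Solubility is a misleading guide here. The bath saturates at roughly 0.45–0.7 mL of dichloromethane, and you need to go somewhat beyond that. Possibly a short delay in hardening lets PVP domains enlarge, while a long one lets the PVP drain away.

Prepare four batches from one stock, using 0.675, 0.9, 1.125 and 1.35 mL. Homogenize each for one minute at the same speed, within 10,000–13,000 rpm. Leave them overnight at room temperature, freeze-dry, wash, and measure pores on several particles apiece. I expect the middle two to be best, but the band is not firmly established, so let your images decide.

Keep your PVP for now. When you need more material, pool repeat batches, or enlarge both phases together and recheck the ratio, since mixing and evaporation will change.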